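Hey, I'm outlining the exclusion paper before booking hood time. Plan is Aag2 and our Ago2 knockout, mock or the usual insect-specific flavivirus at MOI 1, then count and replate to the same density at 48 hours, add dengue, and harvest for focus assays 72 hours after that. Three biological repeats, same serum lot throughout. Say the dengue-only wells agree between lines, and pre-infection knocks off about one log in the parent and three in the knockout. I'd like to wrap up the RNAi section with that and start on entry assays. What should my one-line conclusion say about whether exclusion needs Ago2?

The obvious line is that exclusion doesn't need Ago2, since it persists and even deepens in the knockout. Could the parent's exclusion need Ago2 and still give these numbers? It could if the knockout loses dengue yield for a different reason.

Is the knockout simply a poor dengue host? The matching dengue-only wells say no. Is it serum or seeding? You use one lot and replate to equal density, so I can set those aside.

What else is special about the pre-infected knockout? It carries an insect virus without a main defense against it. RNAi helps mosquito cells tolerate infections that would otherwise damage them. Without Ago2, a normally mild virus may replicate further and stall or kill the cells. Fewer healthy cells would then release much less dengue, and a focus assay would read that as stronger exclusion.

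Doesn't the count at 48 hours cover this? It equalizes the cells only on that day. The first virus then gets another 72 hours, just when damage may be building. The dengue-only wells never face that burden, and three repeats would reproduce it faithfully.

Which account fits better? More of the first virus could also compete harder in perfectly healthy cells. That would be real exclusion without Ago2. It is plausible, especially as small RNAs should cross-target such divergent flaviviruses poorly. Modest cell loss would not explain three logs either, but a failing culture could. Both accounts predict your result, and nothing you plan to measure separates them. I consider damage a serious risk, though not an established explanation.

Before moving to entry assays, add viable cell counts at harvest for both lines, including wells given only the insect virus. If the knockout stays healthy, you can say exclusion does not require Ago2. Until then I would write, "Pre-infection reduced dengue yield in both lines, but whether exclusion requires Ago2 remains unresolved because knockout cell damage has not been excluded."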